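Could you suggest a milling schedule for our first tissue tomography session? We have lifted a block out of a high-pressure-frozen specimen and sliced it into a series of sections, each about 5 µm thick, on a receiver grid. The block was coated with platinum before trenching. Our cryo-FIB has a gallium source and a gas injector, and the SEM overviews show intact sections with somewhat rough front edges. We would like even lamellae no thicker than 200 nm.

Begin by coating the tops of the sections, before you touch those rough edges. Slicing exposed fresh surfaces, so the tops are bare even though you coated the block.

Platinum laid on a rough leading face contains gaps, which produce curtains, or thickness streaks along the milling direction. Polishing and then coating seems the natural answer, but it falls short with a bare top, even at low current. The beam probably carries the top's irregularities down into the face as grooves, which the coating inherits.

Use these starting settings:

1. Confirm that every section is firmly attached.
2. Set the grid perpendicular to the gas injector and deposit organometallic platinum on the tops for about 20 seconds.
3. Set the grid perpendicular to the ion beam. Polish each leading face through the cap with a cleaning cross-section at 30 kV and 1 nA, with a depth setting of about 4 µm.
4. Inspect the faces. If you see grooves, check the cap before reducing the current.
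5. Return to the milling angle, about 10°, and coat the faces for about 60 seconds.
6. Thin to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA.
7. Finish to 150–200 nm at 50 pA, overtilting by 0.4–0.8° to thin the rear evenly.

The supporting evidence is qualitative, from plant roots on one instrument, and other labs report mixed results, so try one section first. Adjust the deposition times until the cap survives polishing and a thin front layer survives thinning. In cryo-TEM, look for a continuous platinum band without voids and little streaking behind it. Streaks that begin at gaps indicate a problem with face preparation or coating.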